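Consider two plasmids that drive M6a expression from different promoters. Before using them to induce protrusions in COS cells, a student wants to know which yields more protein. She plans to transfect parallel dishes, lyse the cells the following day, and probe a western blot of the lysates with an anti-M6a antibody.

An ordinary western blot answers this question. Antibody timing matters when M6a tubules are to be imaged, since at least one anti-M6a antibody collapses them on living cells, and such samples should be fixed first. Here the antibody meets the protein only after lysis, and cell shape is not being measured.

Load equal amounts of total protein, include an untransfected sample, and keep the signal within the detector's linear range. Normalise each M6a signal to total protein in its lane, and choose the plasmid that consistently gives more.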